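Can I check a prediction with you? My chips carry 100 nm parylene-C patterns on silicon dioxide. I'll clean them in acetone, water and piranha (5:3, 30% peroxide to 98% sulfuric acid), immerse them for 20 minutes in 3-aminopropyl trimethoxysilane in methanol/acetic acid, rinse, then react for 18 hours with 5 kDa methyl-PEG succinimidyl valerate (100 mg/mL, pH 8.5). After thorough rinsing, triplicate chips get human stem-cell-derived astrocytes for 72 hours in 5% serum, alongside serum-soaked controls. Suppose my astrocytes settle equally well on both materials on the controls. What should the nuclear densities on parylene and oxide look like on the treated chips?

The selectivity comes from the silane step. Piranha leaves silicon dioxide rich in silanol groups, which condense with the aminosilane. The PEG's succinimidyl ester then forms amides with those anchored amines, building a hydrated layer that resists the serum proteins cells need for attachment. Parylene-C is a chlorinated aromatic hydrocarbon polymer with no comparable anchoring groups.

Since the whole chip sees every reagent, could the parylene get PEGylated too? Piranha may introduce a few oxidised sites, and a little silane or PEG could adsorb. But repelling cells takes a dense, nearly continuous PEG layer. Parylene is resistant enough that an ordinary clean should leave only sparse anchors, and your thorough rinse will remove most loosely held PEG. Scattered chains would leave plenty of room for adhesive proteins from the 5% serum, so I wouldn't expect that to spoil the pattern.

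So I'd predict many nuclei on the parylene, at a density broadly similar to your controls, and far fewer on the oxide. The parylene-to-oxide density ratio should rise from about one to well above one, though the exact contrast will depend on graft quality. Covalently attached PEG should generally hold up for 72 hours, leaving astrocytes that follow your parylene patterns, with occasional cells on the oxide at pattern edges or coating defects.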